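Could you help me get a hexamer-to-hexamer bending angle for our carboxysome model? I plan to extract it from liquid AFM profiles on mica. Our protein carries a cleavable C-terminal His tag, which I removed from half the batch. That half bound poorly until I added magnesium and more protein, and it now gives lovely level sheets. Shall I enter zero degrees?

Hold off, because direct adhesion may have flattened those sheets. Image the uncleaved half, whose tags can tether patches while letting them bend. Deposit 50–100 ng in MES at pH 6.5 without divalent cations, so the partly charged histidines bind the negative mica. Take profiles across isolated islands, calculate slope as arctan(rim rise / horizontal distance), and fit your model's angle to reproduce those profiles. Zero may still be right. Support for this approach comes from one protein family, so check with another linker and treat the angle as provisional for shells in cells.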